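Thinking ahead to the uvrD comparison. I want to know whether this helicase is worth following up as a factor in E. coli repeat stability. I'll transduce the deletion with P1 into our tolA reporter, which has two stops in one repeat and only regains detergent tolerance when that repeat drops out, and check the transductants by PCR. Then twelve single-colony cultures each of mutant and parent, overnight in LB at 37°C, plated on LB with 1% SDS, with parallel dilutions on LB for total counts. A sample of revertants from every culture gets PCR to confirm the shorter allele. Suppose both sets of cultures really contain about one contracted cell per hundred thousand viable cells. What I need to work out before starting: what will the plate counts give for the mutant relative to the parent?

The measured frequency is the SDS colony count divided by the viable count, corrected for dilution. Equal true frequencies will give equal readings provided that contracted cells plate equally well in both backgrounds and other survivors contribute little.

One concern is that losing UvrD might itself make cells sensitive to SDS, killing real revertants. A twofold apparent reduction would require half of them to fail on the plate. However, SDS tolerance depends on the outer membrane and efflux, whereas UvrD acts in DNA repair, and SDS is not primarily a DNA-damaging agent. The deletion causes some SOS induction and filamentation, but there is little reason to expect a large detergent-specific loss once TolA is restored, particularly at 1%. Any general reduction in viability also lowers the LB count and so cancels.

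A second concern is that the deletion disables mismatch repair, so point mutations might produce tolerant colonies without contraction. Reverting both stops independently would be far too rare. A nonsense suppressor or an envelope mutation could act in one step, but would have to approach one per hundred thousand cells to rival the signal. As a rough estimate, even a hundredfold increase on a background of one per billion to one per hundred million gives only 1–10% of that. Such colonies would also retain the full-length allele, so the planned PCR would expose a substantial contribution and allow correction.

The plates should therefore give about the same frequency for both strains, near one per hundred thousand, with a mutant-to-parent ratio close to one. Plating ten million viable cells should yield roughly 100 colonies. Occasional cultures will run high because a contraction occurred early, so the medians are the useful comparison. That result would give no reason to pursue UvrD as a major factor in contraction of this repeat under these conditions.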